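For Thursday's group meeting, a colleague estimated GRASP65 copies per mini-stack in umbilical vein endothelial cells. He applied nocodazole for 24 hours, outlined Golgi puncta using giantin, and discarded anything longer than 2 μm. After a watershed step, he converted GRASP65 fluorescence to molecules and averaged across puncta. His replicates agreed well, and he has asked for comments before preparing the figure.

**Review.** The main weakness is treating every punctum as one mini-stack. Nocodazole can leave around half of these objects as stable dimers. At about 1.2 μm long, they pass his filter and may survive the watershed. If each stack has similar content, his estimate would be about 1.5 times too large and his stack count a third too small. Replicates would share that error.

He should redo the giantin masks with touching pairs kept whole and measure their deconvolved lengths. Each object then gets n = max(1, round(length/0.6 μm)), which makes about 0.9 μm the dividing line between one stack and two. A unit length from his own electron micrographs would be better still. The figure should show each cell's total molecules divided by its total n, alongside the measured dimer fraction.

Not every laboratory sees the same behavior, so I would ask him to confirm some pairs by super-resolution imaging and compare his answer with monomers alone. He should also show how far it shifts when the threshold and unit length change.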